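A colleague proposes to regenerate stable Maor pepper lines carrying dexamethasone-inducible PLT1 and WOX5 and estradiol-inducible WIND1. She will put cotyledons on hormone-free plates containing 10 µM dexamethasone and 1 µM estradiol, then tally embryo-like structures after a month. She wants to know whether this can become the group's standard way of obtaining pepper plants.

The tally could mislead her. In stable tomato, dexamethasone medium produces many stalled globular structures, whereas alginate beads applied locally produce fewer embryos that can become plants. Beads also yield Maor plants, though they aren't shown to outperform medium there. She should compare continuous medium, a seven-day pulse and beads, all with her stated inducer concentrations, against solvent-only beads, counting rooted plants per explant across several plates each. If nothing exceeds the control, she should check induction. Continuous medium stays if it clearly exceeds the control and neither rival clearly surpasses it. Otherwise, she should adopt the better rival.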